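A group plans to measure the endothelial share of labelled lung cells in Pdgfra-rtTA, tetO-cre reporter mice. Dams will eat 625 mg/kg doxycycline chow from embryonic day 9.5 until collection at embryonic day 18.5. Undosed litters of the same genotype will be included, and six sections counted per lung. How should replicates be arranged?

Spontaneous recombination is the familiar concern, but the undosed litters will reveal it. Indirect labelling also invites suspicion, because replication cannot restore members that are systematically missed. An activation reporter in newly infarcted hearts, for instance, overlooks most activated fibroblasts, probably by lagging behind them.

Feeding the dam reportedly produces such a shortfall in newborns, probably because milk delivers too little drug, which is why pups are injected at birth. That problem requires the offspring to depend on suckling. These animals are dosed and collected before birth, when the placenta supplies them and maternal chow is effective.

Proceed with chow alone. Pool the six sections into one value per fetus, average within each litter, and treat independently dosed litters as the replicates.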